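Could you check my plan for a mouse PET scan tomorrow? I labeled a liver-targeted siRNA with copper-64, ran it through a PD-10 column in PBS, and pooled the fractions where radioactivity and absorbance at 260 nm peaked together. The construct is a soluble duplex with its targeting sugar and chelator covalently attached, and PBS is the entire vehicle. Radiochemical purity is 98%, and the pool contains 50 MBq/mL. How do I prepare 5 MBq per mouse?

You can dose from the pool as you normally would. The volume is the desired activity divided by the activity concentration, so 5 MBq ÷ 50 MBq/mL gives 0.10 mL at the time of your measurement.

Desalting into PBS needs more care when siRNA is packed with a polycation into particles held together by charge. Those can leave the column as micron-sized clumps that may lodge in the lungs, so they should pass through a 0.22 µm filter and be reassayed before dosing. Your duplex is a dissolved conjugate with no carrier, which means there are no such particles to clump.

Tomorrow, follow your usual sterile preparation and quality checks. Correct the concentration to injection time using the 12.7-hour half-life of copper-64, and adjust the volume accordingly. Use the absorbance to confirm the siRNA mass per mouse, and check that the volume is within your protocol. Count each syringe before and after injection, then express uptake relative to the net activity delivered. You do not need to add a particle-sizing workup.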